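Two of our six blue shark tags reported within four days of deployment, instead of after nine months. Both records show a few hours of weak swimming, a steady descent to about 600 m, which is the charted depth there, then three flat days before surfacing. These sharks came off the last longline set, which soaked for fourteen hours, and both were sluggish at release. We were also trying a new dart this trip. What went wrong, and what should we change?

Both sharks almost certainly died from capture stress and sank, and three days at constant depth triggered the tags' release. The darts evidently held, since a shed tag would float.

- Cut soaks to about two to four hours, using hook timers if possible.
- Tag only lively, lightly hooked sharks, unless you're measuring survival.
- Keep them in the water, or irrigate the gills, and finish within a few minutes.

Dart injury is much less likely, but check penetration on a carcass and compare soak times and darts with the other four sharks. If vigorous fish from short sets also die, go back to the old dart. Keep the constant-depth release enabled, and report these two as probable post-release mortalities.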